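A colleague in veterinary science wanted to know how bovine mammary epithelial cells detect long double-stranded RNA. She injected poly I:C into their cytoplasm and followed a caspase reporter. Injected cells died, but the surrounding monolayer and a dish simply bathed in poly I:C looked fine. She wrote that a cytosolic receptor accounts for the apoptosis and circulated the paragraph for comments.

The place where RNA is deposited need not be the only place where it is detected. In HeLa cells, rapid, complete killing after injection requires TRIF and acidic endosomes alongside PKR. The endosomal signal is normally survivable because cFLIP inhibits caspase 8, but this short-lived protein runs down when PKR blocks translation. Her bathed dish may therefore have been signalling without dying, and her intact monolayer only argues against leakage.

I would ask for three additions, beginning with the most decisive.

First, she should inject normal cells and cells lacking PKR, TRIF or both, tracking each between hours 3 and 24.

Second, she should pretreat for six hours with 20 µM chloroquine or, separately, 20 mM ammonium chloride, checking that stress granules still form.

Third, she should give 5 µg/ml external poly I:C, drug-inducible PKR activation, and both. Cooperation predicts combined survival below the two separate fractions multiplied together.

Bovine cells may have different TLR3 and cFLIP levels. For now, her paragraph should say only that cytoplasmic delivery induced apoptosis.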